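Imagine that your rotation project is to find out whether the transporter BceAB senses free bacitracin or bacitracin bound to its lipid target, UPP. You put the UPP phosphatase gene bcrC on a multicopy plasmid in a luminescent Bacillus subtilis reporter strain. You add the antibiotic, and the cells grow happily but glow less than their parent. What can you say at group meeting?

You can only say it's inconclusive. Extra enzyme can halve the glow nonspecifically, even in thriving cells. Try deleting bcrC so UPP builds up, which may give a cleaner answer. Run full subinhibitory dose curves, scale each to its own range, and fit the half-maximal dose. If the complex is sensed, the mutant should need less bacitracin. Now comes the crucial part: repeat with mersacidin, which binds lipid II. That curve should stay put. Labs have had mixed success here, so check for yourselves that restoring bcrC reverses any shift.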